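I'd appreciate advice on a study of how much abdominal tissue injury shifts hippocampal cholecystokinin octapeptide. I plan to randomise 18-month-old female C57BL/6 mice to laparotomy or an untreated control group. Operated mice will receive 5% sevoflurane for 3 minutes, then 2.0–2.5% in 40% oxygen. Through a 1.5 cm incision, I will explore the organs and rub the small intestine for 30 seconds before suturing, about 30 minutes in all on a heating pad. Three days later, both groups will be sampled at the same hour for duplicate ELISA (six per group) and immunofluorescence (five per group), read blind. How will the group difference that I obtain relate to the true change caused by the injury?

The operated mice receive sevoflurane, supplemental oxygen and handling as well as an injury, so the measured difference formally includes all of these. The practical question is how much the other exposures still contribute three days later.

Sevoflurane alters neuronal activity and could change peptide release during anaesthesia, and aged brains are more susceptible to lasting effects. However, this is a single exposure of about 30 minutes at an ordinary maintenance concentration, with warming and oxygen support. The drug is rapidly exhaled, and 72 hours allows ample time for peptide stores to be replenished. To distort the answer substantially, it would have to leave a persistent change in synthesis comparable to that caused by surgery. That is more plausible after hours of anaesthesia or repeated exposures. By contrast, the incision and intestinal manipulation produce inflammation and pain that continue for days.

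Reduced feeding and postoperative stress could also affect the peptide, but these are largely consequences of the injury and belong within its total effect. Sampling at the same hour controls for daily variation.

The group difference should therefore be a reasonable estimate of the injury-induced change at day three, probably with the correct direction and only a small anaesthetic contribution. The ELISA should supply the magnitude, with immunofluorescence indicating where the change occurs. The result is best described as the effect of laparotomy under sevoflurane. An anaesthesia-only group would be needed to quantify the anaesthetic share, but its absence is unlikely to reverse the interpretation of a clear difference.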